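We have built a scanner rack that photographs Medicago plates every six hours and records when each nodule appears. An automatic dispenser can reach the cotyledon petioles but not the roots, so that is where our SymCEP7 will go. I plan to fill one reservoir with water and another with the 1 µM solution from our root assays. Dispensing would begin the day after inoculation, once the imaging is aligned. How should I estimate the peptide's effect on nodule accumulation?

Change the reservoirs first. As planned, expect the peptide curve to rise later and finish lower than the water curve, because 1 µM inhibits nodulation when placed on petioles. This route skips the root endodermis and probably exposes the shoot receptor, CRA2, to far more peptide.

Load 10 nM as your positive control, within a tenfold series covering 1 pM to 1 µM. Expect gains between 10 pM and 10 nM and no visible change at 100 nM. Use separate lines or fresh tips, since carryover from strong solutions could erase promotion.

Align the imaging beforehand so dispensing can begin at inoculation. A day's delay probably loses the response, although the two-day lead needed for roots is unnecessary. Deliver 10 µl to four-day-old plants, restore that volume daily for five days, and inspect the images for runoff.

For about 24 plants per concentration, extract time to first nodule and the day-14 total. Make two-sided contrasts against water with concentration as a category, because one slope would conceal the reversal. Then repeat the run.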